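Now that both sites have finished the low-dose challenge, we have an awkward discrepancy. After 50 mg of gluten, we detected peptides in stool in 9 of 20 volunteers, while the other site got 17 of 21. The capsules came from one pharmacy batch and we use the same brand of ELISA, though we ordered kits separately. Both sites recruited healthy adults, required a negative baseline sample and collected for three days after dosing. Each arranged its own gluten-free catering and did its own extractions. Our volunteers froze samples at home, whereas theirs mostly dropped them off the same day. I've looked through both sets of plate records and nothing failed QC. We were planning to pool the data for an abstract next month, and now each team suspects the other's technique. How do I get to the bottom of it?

My best bet is that 50 mg leaves many samples near the cutoff, where a modest difference in extraction or kit lot changes the call without failing plate QC. Next is stray gluten in the other site's catering, or carryover from normal diet if their run-in was shorter. A negative baseline excludes neither, as stool peptides can reappear after negative days, a week or more after gram amounts of gluten. Then come missed stools at your site. Home freezing is less likely, as the peptides are fairly stable. Chance could contribute too, since p is roughly 0.02 to 0.03.

Start by comparing concentrations, cutoffs, dilution calculations, gluten-free days before dosing and stools collected per person. If your negatives sit just below the cutoff and their positives just above it, suspect the method. Very high or erratically timed positives suggest food, while fewer samples on days two and three suggest missed peaks. Carryover can look just like a 50 mg response, so check whether positives cluster in those with the shortest run-ins.

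Then swap about twenty blinded, homogenised stool aliquots, ten from each site, including baselines and borderline samples. Send the matching extracts too, all on dry ice, and have both labs test everything. This should take about two weeks, and agreeing the interpretation beforehand will take the heat out of it.

If the same extracts read differently, exchange kits to separate lot from plate technique, then rerun on one lot. If only the separately extracted stools disagree, standardise sample mass, mixing, solvent, temperature and time, and re-extract. If everything agrees, both labs are cleared, so check menus, diaries and any retained food. You can check storage by splitting a fresh positive stool between the two handling routines.

For the abstract, report the sites separately unless you have resolved the difference, because a pooled 63% would hide it. Give rates with any possible carryover cases counted as detected and then as undetected. If time is short, the fallback is to re-extract all retained stools in one lab with one lot. Retesting can't repair catering, run-in or collection differences, so next time use one meal supplier and a common run-in (two weeks is a cautious guess), log every stool and include a placebo period.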